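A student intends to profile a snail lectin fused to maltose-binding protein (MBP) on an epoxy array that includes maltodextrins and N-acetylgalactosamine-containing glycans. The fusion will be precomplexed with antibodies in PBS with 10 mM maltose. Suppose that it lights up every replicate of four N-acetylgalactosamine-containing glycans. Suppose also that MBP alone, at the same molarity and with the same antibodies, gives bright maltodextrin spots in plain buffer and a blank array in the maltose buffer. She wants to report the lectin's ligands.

**1. MBP binds certain array sugars itself, so a fusion's signal can come from either partner. When does this mislead an experimenter?**

It misleads when the tag is assumed to be blocked but is still binding. With antibody-precomplexed fusions on epoxy slides, 10 mM maltose can leave signals on maltotriose and longer maltodextrins, which are then credited to the lectin. The remedy in that case is 10 mM maltotriose during binding, with competitor in the washes.

**2. Which detail decides whether this student has that problem?**

The run with MBP alone decides it. It matches the fusion in molarity and detection, and it is blank in maltose. The bright spots in plain buffer show that the tag is active and detectable, so the blank reflects successful competition. Maltose is doing its job under her conditions.

**3. Should she repeat the screen with a different competitor?**

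No. There is no remaining tag signal for maltotriose to remove. Her four glycans are positive in every replicate and negative in the blocked control. She should keep the maltose buffer and report all four as ligands.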